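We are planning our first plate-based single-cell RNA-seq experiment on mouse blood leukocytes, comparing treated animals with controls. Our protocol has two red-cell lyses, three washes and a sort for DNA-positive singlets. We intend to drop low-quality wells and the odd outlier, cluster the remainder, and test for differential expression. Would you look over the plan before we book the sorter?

The main change I would make is to plan for haemoglobin RNA as a routine covariate. Your gate accepts a leukocyte even when a small, anucleate red cell shares its drop, and that well can pass quality control. Upwards of a third of wells may be positive, a few very strongly. Frequencies are poorly established, so run a pilot plate. You could try Ter119 exclusion there, though its benefit needs checking.

Once you have counts, take log(counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and average the four values within each well. On a histogram, look for a peak near zero and higher peaks suggestive of co-sorted red cells. Use the gaps to define categories, or keep the numerical score if the distribution is smooth.

Keep positive wells whose leukocyte identity and non-globin depth are sound. Add the globin term whenever you test expression or gene detection, as globin competes for reads and can bias both. Finally, see whether it tracks animals, plates, treatment or clusters, and verify that treatment effects remain among globin-negative wells.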